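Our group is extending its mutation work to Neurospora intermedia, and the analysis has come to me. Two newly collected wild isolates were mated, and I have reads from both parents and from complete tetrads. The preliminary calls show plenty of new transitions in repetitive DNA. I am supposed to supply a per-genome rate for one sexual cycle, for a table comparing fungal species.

A quick average could give half the proficient rate, because one parent might supply nearly all this repeat-induced point mutation (RIP). Wild origin guarantees nothing: N. crassa Mauriceville largely lacks RIP even beside a proficient mate. I don't know whether either of our isolates is similar. I'll trace each 2:2 mutation to its parent through nearby polymorphisms, then divide each parent's detection-corrected count by the number of asci. If both genomes show clustered RIP changes, I'll average them. If one has only scattered mutations, I'll tabulate the proficient rate and list the other separately.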